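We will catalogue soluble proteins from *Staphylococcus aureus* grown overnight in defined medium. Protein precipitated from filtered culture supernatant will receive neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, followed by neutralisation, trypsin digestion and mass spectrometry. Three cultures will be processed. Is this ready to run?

Acid hydrolysis is the obvious concern, but five minutes at 55 °C is mild enough.

Brief extraction can also under-report material locked behind a barrier. With whole *S. aureus* cells, TFA gives roughly a third of the peptides that bead-beating does, possibly through incomplete wall disruption. Killing and protein yield look normal, so lysis must be judged by identifications. However, a lysis failure requires cells to open, and your filter removes them. The proteins you want are already outside the wall, so proceed as drafted.

1. Dissolve the precipitate in 50 µL of TFA.
2. Hold it at 55 °C for 5 minutes.
3. Neutralise with 450 µL of 2 M Tris base and digest as usual.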